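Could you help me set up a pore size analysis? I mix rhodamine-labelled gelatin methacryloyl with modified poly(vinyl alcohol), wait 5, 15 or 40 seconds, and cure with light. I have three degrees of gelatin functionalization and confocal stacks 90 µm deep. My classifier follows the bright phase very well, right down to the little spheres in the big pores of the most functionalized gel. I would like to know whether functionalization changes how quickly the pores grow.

Those little spheres need to be counted as pore space before you compare gels. They are probably matrix droplets trapped during coarsening, and a distance transform or local thickness calculation will treat them as walls. A central droplet of diameter d reduces the largest sphere fitting in a pore of diameter D to (D − d)/2. One formulation could therefore read as little as half its true size. More classifier training cannot help, because the spheres are already labelled correctly.

1. Scroll through all conditions and note which contain spheres, paying most attention to the 40-second gels.
2. Compensate for fading with depth, then segment. Save this mask for phase fractions.
3. Find the connected components of the gelatin in 3D and select those entirely enclosed by pore space. Inspect any that touch a stack face. Do not fill holes slice by slice, as that erases real struts.
4. Duplicate the mask, change the confirmed islands to pore, and record their volume fraction.
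5. Run calibrated local thickness on both masks for every gel. Report its mean as a volume-weighted mean diameter.
6. Measure pores by hand from wall to wall, straight across the spheres. Do this in sphere-free stacks too, to learn the offset between methods. Island filling is geometrically reasonable but not well tested, so this check matters. Wherever spheres cannot be separated from walls, report the manual values and flag them.
7. Compare the widths with your 90 µm depth. Pores in such blends can reach roughly 100 µm within half a minute. If yours outgrow the stack, image deeper or use in-plane widths for all conditions.

Finally, plot diameter against waiting time before and after correction. If the most functionalized gel lags only before correction, the lag came from its droplets. A lag that also appears in corrected and manual values supports slower growth.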